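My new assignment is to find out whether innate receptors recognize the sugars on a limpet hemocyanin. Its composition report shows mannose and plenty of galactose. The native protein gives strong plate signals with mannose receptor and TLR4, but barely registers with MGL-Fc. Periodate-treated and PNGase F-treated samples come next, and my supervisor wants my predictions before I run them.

It is tempting to write "everything falls," but periodate leaves 3-substituted galactose and GalNAc intact. Abundant galactose with weak MGL binding suggests poorly accessible ligands. So I predict that oxidation will raise MGL binding while lowering mannose receptor and TLR4 binding. PNGase F should lower those last two and probably leave MGL where it is, bearing in mind that O-glycans and core α1-3-fucosylated N-glycans remain.

Unmasking is only a plausible explanation, so I will run several periodate doses beside native and mock samples. If denaturation causes aggregation, I will digest dissociated protein, keep a dissociated undigested control, and restore calcium before assaying. Labeled lectins on coated wells will show which sugars remain.

If MGL binding rises, I must test it before blaming stickiness. I will try other Fc-tagged receptors on that preparation and MGL on an oxidized nonbinding glycoprotein. A real gain should also survive aldehyde reduction and be suppressed by EDTA and free GalNAc. My report will describe both treatments as partial, and I will not read leftover binding as glycan independence.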